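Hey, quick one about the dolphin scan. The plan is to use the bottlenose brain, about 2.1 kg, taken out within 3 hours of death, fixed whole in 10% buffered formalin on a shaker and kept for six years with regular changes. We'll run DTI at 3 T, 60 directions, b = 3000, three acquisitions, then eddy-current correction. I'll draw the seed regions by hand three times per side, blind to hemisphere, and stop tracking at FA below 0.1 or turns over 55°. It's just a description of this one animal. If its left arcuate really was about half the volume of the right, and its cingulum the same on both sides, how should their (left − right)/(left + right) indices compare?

Let's imagine we got the wrong indices even though all three scans and seed drawings agreed. The culprit would be something shared by every repeat, such as the tissue itself. Formalin takes time to penetrate a 2.1 kg brain, and uneven fixation or damage could lower FA on one side and stop streamlines early. However, removal was prompt, fixation was agitated, and slow penetration should affect both hemispheres similarly. Fixation also lowers diffusivity much more than anisotropy, which b = 3000 helps to accommodate. To create or erase a twofold difference at an FA cutoff of 0.1, we would need substantial one-sided damage, which is unlikely and should show on the images.

Working further back, a left-right swap in the image orientation would also survive every repeat and reverse the sign. That is unlikely if we check the orientation against a marker or anatomical landmark.

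So we put in the volumes. The arcuate gives (0.5 − 1)/(0.5 + 1), or about −0.33, and the cingulum gives about zero. Tracking noise will move both a little, but we should see a clearly rightward arcuate beside a roughly symmetric cingulum in this animal.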